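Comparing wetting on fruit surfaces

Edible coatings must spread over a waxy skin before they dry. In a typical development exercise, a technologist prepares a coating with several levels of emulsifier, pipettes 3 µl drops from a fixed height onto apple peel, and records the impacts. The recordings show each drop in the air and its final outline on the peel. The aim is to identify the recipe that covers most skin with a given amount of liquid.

The ingredient being varied also stabilises bubbles, and the drops come from a pipette. Richer recipes may therefore contain more air and look larger in flight. The customary spreading factor, final diameter divided by airborne diameter D₀, penalises them for this. A drop containing one-quarter air loses nearly a tenth of its score, enough to reverse a close ranking.

The proper basis for comparison is the settled area A, measured from above at a common time, with liquid volume and fall height held equal. Tabulate its increase at each emulsifier level. Where scaling is required, obtain the reference diameter from the dose, Dₗ = (6V/π)^(1/3), and quote √(4A/π)/Dₗ. For 3 µl, Dₗ is 1.789 mm.

Air entrapment is only thinly documented and should be verified for each material. Examine the airborne images and compare D₀ with Dₗ, using emulsifier-free drops to judge normal variation. Investigate unexplained excess by weighing. Because bubbles can burst into films, confirm the order with bubble-free drops. When the two diameters agree, the customary factor remains sound.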